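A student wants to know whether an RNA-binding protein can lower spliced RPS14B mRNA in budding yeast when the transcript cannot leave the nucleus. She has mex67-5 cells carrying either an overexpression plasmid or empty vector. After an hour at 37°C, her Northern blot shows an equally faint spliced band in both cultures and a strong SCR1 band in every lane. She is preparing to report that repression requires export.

**Does her conclusion follow?**
No. The nuclear exosome can destroy retained mRNA in both cultures, leaving little for the protein to repress.

**What should she change?**
She should use mex67-5 rrp6Δ to stabilise retained RNA, harvesting once old cytoplasmic mRNA has largely decayed but the empty-vector band is still strong. Repression is 1 − S(plasmid)/S(vector), where S is spliced signal divided by SCR1.

**Will this always work?**
No, results differ between laboratories. She should check that deleting RRP6 raises her export-blocked control and that overexpression lowers it again.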